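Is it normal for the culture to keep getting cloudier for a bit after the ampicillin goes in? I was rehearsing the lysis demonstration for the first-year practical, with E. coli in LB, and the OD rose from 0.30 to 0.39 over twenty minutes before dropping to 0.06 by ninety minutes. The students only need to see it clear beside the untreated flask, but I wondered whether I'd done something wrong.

Yes, that's normal, and you've done nothing wrong. Ampicillin blocks cross-linking of the cell wall, but the cells keep making protein and gaining mass, so the OD rises until the weakened walls give way. Twenty minutes is about one doubling for E. coli in LB, and a fall to 0.06 by ninety minutes is good lysis.

On the day, keep the same strain, dose and timing. Grow one culture to an OD of about 0.3, split it between two warm flasks, add fresh or freshly thawed ampicillin to one, and keep both shaking at 37 °C. Lysis needs active growth, so avoid letting them get dense beforehand or cool on the bench.

Hold a printed page behind the flasks at the end, as the students should be able to read it through the treated one. The early rise also makes a nice question for them about why penicillins kill growing cells.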